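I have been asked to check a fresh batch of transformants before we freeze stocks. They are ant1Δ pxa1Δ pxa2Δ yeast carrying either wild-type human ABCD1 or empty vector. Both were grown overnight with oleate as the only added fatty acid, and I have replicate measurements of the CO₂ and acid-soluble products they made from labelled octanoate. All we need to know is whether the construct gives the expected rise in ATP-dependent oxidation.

Rejecting these cultures because they grew on oleate would waste valid data. I would regrow on ethanol without fatty acids for ABCD2 or ABCD3, because their substrate oleoyl-CoA apparently competes with ATP and hides their activity. My construct is ABCD1, however, which prefers longer chains and remains detectable on oleate. Nobody added C22:0, either. I will therefore sum labelled CO₂ and acid-soluble products, divide by time and cell number, and compare with empty vector as usual. If the increase is clear and reproducible, I will freeze the stocks.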